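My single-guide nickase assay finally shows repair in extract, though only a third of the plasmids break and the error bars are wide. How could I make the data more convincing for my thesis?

I'd first raise the nicked fraction, because measuring repair against two-thirds intact plasmid magnifies every error. Keep one target, though. Tandem sites increase fork collapse but can suppress repair synthesis, possibly because Cas9 stays bound. This may not hold for every design, so check any multisite substrate against yours.

1. Optimize nicking. Preassemble Cas9 with a slight excess of fresh guide, then try 5, 10 and 20-fold molar excess over plasmid for an hour at 37°C. Aim for over 90% open circular, and try two other guides if it plateaus.
2. For simple resealing, make one large substrate batch. Treat with proteinase K, purify and aliquot it, gel-purifying the open circles if nicking stays low. Leave Cas9 bound if you're studying it or fork collapse, since bare nicks seal before forks arrive.
3. Run a time course, such as 0, 5, 15, 30, 60 and 120 minutes, using master mixes and single-use extract aliquots.
4. Include no-guide, nuclease-dead and heat-inactivated extract controls, plus conventionally nicked plasmid as a positive control for resealing.
5. For resealing, quantify closed DNA per lane on ethidium gels and normalize to the starting nicked fraction. For converging forks, test whether synthesis across the site exceeds the no-repair baseline, 1 − f/2, where f is the collapsed fraction, adjusting for replication efficiency. With a third broken, that's already 83% of control.
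6. Show individual points from about six independent experiments, ideally with two extract preparations.

If you need more collapse, alternate six tet operators with five same-strand Nb.BsmI sites, nick and gel-purify. Prebind Tet repressor and add it to the extract to inhibit religation. A reproducible third, with these controls, is perfectly defensible in a thesis.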